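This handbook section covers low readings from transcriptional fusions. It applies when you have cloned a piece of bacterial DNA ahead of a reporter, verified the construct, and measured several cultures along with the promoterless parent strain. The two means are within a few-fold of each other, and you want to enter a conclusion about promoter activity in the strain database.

1. Enter "weak activity unresolved" for now. The parent can read higher than your insert's true background, so subtracting it can erase a real promoter, even with perfect replicates.
2. Identify −10 candidates on both strands, preferably from mapped start sites, so that you mutate the right bases.
3. Make the essential control, which is the same fragment with every candidate inactivated. For sigma-70, use −11 A to T or −7 T to A. Preserve length, junctions and regulator sites so that the insert's other effects stay matched.
4. With multiple promoters facing the reporter, also make single mutants. These cannot be baselines, since a surviving neighbor may become stronger.
5. Assay everything together, including the parent, because host and medium affect background.
6. Subtract the fully inactivated mean from the intact mean. For independent cultures, add the squared standard errors and take the root.
7. Enter "active" if inactivation reproducibly lowers expression, and check for loss of the transcript in vitro. Otherwise enter "not detected from these elements under these conditions," since you may have missed the promoter.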